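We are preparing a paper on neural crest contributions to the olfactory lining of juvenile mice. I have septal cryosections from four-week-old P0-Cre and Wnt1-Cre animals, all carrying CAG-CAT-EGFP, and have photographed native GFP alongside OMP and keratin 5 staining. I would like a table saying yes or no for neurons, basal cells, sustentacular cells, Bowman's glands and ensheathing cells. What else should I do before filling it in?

You cannot yet enter "no" anywhere, because both crosses depend on one reporter. With either driver, CAG-CAT-EGFP can mark basal, sustentacular and gland cells while missing the receptor neurons among them. P0-Cre with ROSA26-lacZ does label a portion of OMP-positive neurons. That contrast rests on one driver, its cause is unsettled, and other laboratories have had mixed results, so test it yourself as follows.

1. Start P0-Cre × ROSA26-lacZ matings immediately, keeping your present animals for comparison. Changing the reporter's locus and promoter is the step most likely to change your table.

2. Breed both reporters to a germline deleter. At four weeks, calculate the percentage of each marker-defined population that is labelled. If it is well under 100%, a negative in that row should read "uninformative". Also establish that each reporter recombines when your driver acts. For any late or inducible driver, this requires a separate Cre control active at that stage.

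3. Replace native fluorescence with anti-GFP staining, and use anti-β-galactosidase with tyramide amplification beside OMP. Take thresholds from Cre-negative sections processed in the same way. Otherwise, unequal sensitivity could pass for a biological difference.

4. Extend sampling across the septum and turbinates, front to back, since clusters lie between long empty stretches. Give fractions for every animal, cell type and reporter.

5. Flag places where labelled basal cells have no labelled neurons above them. Missing progeny suggest reporter failure.

6. Where the reporters differ, sort the unlabelled population and assay its DNA for recombination by PCR. Finding the recombined allele implicates expression or detection. Finding only the unrecombined allele leaves Cre exposure undecided.

Before entering "yes", repeat with Wnt1-Cre on the validated reporter, look for Cre expression within the mucosa and, if possible, trace crest without Cre. P0-Cre cannot settle the ensheathing cell row, because those cells express P0 themselves.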